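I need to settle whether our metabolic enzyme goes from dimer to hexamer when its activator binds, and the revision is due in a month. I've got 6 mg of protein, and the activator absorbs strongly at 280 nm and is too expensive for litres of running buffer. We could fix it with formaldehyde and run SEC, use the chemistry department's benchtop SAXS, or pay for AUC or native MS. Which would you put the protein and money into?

I'd pay for sedimentation velocity AUC with interference optics. It resolves dimer from hexamer in solution, avoids the 280 nm problem and needs only millilitres of activator solution.

Book now, and run 0.2, 0.5 and 1.5 mg/mL with and without saturating activator. At 400 µL per cell, that uses under 2 mg. Match buffer and activator carefully in each reference sector.

- Native MS is my fallback if the queue is long, provided the complex survives ammonium acetate.
- Benchtop SAXS is useful support, but needs more protein and is easily skewed by aggregates.
- I'd skip formaldehyde, since it can create the oligomers you're testing for, and the usual 1% can aggregate purified protein within minutes. For supporting cross-linking, BS3 preserves overall shape better, but include a control without activator.

If you can borrow a mass photometer, try that meanwhile, though the hexamer may dissociate at nanomolar concentrations.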